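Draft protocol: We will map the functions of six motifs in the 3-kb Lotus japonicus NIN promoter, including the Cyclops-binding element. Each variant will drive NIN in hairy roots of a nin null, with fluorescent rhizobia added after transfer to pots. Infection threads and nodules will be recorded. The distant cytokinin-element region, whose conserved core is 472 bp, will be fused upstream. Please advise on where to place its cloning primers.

Comments: Residual host NIN would confuse any complementation test, but your null background removes that concern.

The primer positions decide how much native context every variant gets. It is tempting to keep only what is conserved and accept any rescue as proof that this is enough. Yet a minimally working construct can magnify the consequences of each mutation. Lost binding sites or altered spacing may be why, but this is unconfirmed.

Here, primers about 1 kb apart would give respectable thread rescue that conceals poor nodule rescue. Mutating the Cyclops-binding element would then abolish both, and your map would wrongly mark it as indispensable for organogenesis. A fragment of about 5 kb rescues better and preserves nodules under that mutation, so proceed as follows.

1. Place primers roughly 2.4 kb upstream and 2.2 kb downstream of the core.
2. Compare the intact construct with wild type, recording each process as a fraction of transgenic root systems.
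3. Build all six variants on this fragment.
4. Count total and infected nodules separately, and confirm by sectioning.
5. If a variant loses both processes, retest it with a longer enhancer before declaring the motif essential for both.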